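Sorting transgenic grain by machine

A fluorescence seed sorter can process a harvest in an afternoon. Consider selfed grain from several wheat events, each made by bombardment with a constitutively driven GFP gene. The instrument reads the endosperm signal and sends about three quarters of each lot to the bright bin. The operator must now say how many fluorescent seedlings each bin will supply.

Most people would count one fluorescent seedling per viable bright grain. However, an embryo can inherit the gene without expressing it, even under a constitutive promoter. Expect roughly a tenth fewer overall, and none from occasional events. Sorting at 3:1 gives no protection. For every event, germinate samples from both bins and examine the seedlings. Multiply the bright bin's count by the fraction of its sampled seedlings that fluoresce. Trust that measurement over the rough tenth, which rests on limited visual scoring of immature grain and may differ for sorted seed.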